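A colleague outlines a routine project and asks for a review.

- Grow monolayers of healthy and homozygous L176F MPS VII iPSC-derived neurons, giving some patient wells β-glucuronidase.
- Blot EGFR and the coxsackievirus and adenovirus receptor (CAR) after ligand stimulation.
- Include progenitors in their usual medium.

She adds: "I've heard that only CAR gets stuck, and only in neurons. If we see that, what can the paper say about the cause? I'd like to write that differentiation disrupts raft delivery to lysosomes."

Separate failed uptake from failed digestion before you assign the defect to any compartment. A whole-cell blot looks the same whether CAR never leaves the surface or enters the cell and survives there. I would revise the plan as follows.

1. Add surface labeling before and after stimulation, plus wells with a lysosomal inhibitor. CAR that stays on the surface points to a failure at or before uptake. CAR that leaves the surface while its total holds steady points to a later block. The inhibitor tells you whether the loss in healthy and treated neurons depends on lysosomes.

2. Run both receptors with and without ligand in all three groups, using EGF for EGFR and canine adenovirus type 2 fiber knob for CAR. Normalize to loading and time zero, and adjust sampling until healthy neurons show clear loss. Expect normal EGFR loss throughout. CAR should drop by more than half in healthy neurons, hold steady in untreated patient neurons and drop about normally after enzyme.

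3. State the enzyme's role firmly. CAR persists because β-glucuronidase activity is deficient, and supplying the enzyme corrects it.

4. Offer the reasons for selectivity as possibilities. The disease may disturb CAR's lipid-raft entry route, or accumulated glycosaminoglycans may keep the knob from binding. Your two assays differ in receptor and ligand as well as route, so their contrast cannot single out rafts.

5. Match the conditions before crediting differentiation. The same patient's progenitors do lose both receptors normally, but medium, culture age and cell mix also differ in your design. Run the stages side by side under matched conditions if you want that claim.

Replace the proposed sentence. If the blots come out as expected, write: "β-glucuronidase deficiency causes a selective failure of ligand-induced CAR loss in these neuronal cultures, which enzyme replacement corrects."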